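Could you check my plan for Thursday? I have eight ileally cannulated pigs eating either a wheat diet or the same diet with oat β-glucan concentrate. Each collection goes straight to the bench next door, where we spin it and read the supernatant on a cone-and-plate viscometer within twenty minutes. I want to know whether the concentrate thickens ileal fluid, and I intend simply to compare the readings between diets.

Adding a heating step by reflex would take your numbers further from conditions in the pig. Heating matters after frozen storage, which can hide nearly all of the thickening from β-glucan. Thawed samples, controls included, should be read before and after 10 minutes at 80°C.

Yours reach the viscometer within twenty minutes and are never frozen, so go ahead as planned. Read them unheated at body temperature and one shear rate, then compare the diets. Fresh samples like these are the preferred source of physiological values.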